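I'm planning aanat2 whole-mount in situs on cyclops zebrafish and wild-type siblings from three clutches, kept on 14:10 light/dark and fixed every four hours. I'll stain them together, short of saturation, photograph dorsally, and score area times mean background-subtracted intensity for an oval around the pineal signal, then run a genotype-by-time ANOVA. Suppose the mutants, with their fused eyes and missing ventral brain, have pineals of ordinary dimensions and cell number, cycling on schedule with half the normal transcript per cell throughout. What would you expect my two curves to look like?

The camera records light lost to stain precipitate and to anything else dark in the same path. Area multiplied by mean background-subtracted intensity is an integrated signal, so it reflects both the amount of expressing tissue and the stain per cell. A smaller pineal could therefore imitate weaker expression, but it would need about half the expressing tissue to explain a twofold difference. Here dimensions and cell number are normal, so that explanation falls away. A slightly tighter oval around a fainter signal would lose only the dim margins.

The fused eye is another possible source of darkness, since it lies at the midline and can contribute melanin or retinal aanat2 staining. However, it is ventral, while the pineal sits at the dorsal surface in a different focal plane, and local subtraction removes a smooth background. To cancel the deficit, unsubtracted eye signal would have to equal about half the sibling peak, which should be obvious in the photographs. Without any pineal transcript, fixed pigment would give a flat offset, not a nightly peak. Daytime embryos will show whether such an offset exists, and tilting or bleaching can remove it if the eye intrudes.

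Finally, precipitate and pixel intensity are only approximately proportional to transcript. Staining together and stopping before saturation should preserve the ordering and timing, although the measured ratio need not be exactly one half.

The expected result is two curves rising at night and falling by day in the same phase, with the mutant curve lower and its peak and swing roughly half those of the siblings. The gap should be widest at night and narrow towards background by day. The ANOVA should show time and genotype effects, and probably an interaction on the raw scale, because halving a rhythm changes the absolute gap over time. That interaction would reflect reduced amplitude and would not by itself indicate altered timing.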